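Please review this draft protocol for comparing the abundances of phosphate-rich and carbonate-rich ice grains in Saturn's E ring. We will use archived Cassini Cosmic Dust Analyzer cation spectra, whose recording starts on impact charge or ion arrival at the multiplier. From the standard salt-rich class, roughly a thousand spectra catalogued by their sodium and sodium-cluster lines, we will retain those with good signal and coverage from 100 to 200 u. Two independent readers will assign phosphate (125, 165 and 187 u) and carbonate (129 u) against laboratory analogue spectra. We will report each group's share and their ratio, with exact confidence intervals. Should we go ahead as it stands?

We want a ratio of grains, so we need both correct assignments and an equal chance for each kind of grain to reach our sample. The assignments look manageable. The instrument's mass resolution is modest, making 125 and 129 u close, but phosphate has two further lines, and we have analogue spectra and two readers. Phosphate grains may be few, but exact intervals will express that honestly.

Now we follow a grain into the catalogue. If its impact charge starts the recording, we capture the spectrum from the beginning, sodium included. If that trigger does not fire, recording waits for a sufficiently strong ion signal at the multiplier. In a salt-rich grain, that will probably be sodium itself. The sodium line is then clipped or missing, and the later peaks are displaced relative to the start of the record. Such a spectrum could retain excellent phosphate or carbonate lines yet fail a classification based on the usual sodium pattern.

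Would those losses cancel in our ratio? They would if both compositions triggered alike, but charge yield depends on composition, grain size and impact speed, so we cannot assume that. Our coverage cut may add another bias, because shifting the start of a finite recording also shifts its mass range. Neither a second reader nor an exact interval can recover grains excluded beforehand. We do not know how many were missed, but if phosphate is rare, even a few dozen could change its share severalfold.

As it stands, we run a real risk of reporting the catalogue's selection as the ring's composition, so we should revise the sampling first. We should search the E ring spectra outside the standard class for sodium-triggered records, recalibrate their mass scales, and include those that qualify. We should then report the shares by trigger mode before pooling them into one ratio.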